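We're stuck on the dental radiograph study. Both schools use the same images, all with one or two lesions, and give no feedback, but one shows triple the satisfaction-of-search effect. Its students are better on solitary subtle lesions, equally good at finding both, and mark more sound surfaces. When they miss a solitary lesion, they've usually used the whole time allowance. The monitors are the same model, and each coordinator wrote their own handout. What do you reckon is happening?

I'd put the two handouts side by side. I suspect the school with the larger effect tells students that every radiograph contains at least one lesion, while the other just asks them to mark any they see.

Students given that guarantee won't stop empty-handed. They search until they find something, guess or run out of time, which explains the extra solitary hits, the marks on sound surfaces and the misses that use the whole allowance. Once they find one lesion, the guarantee is met and they behave like the other school. Because the effect is measured against solitary detection, it can triple with no change in finding both.

To check, compare how often students finish early with no marks, which should be rare at that school. Their extra false marks should come late, on images where they had found nothing else, while time spent after a first find should be similar at both. Ask the coordinators what they said aloud, and a few students whether they thought any images were healthy.

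If the briefings match, the next candidate is local teaching, with one school encouraging students to call borderline lesions. That should produce extra false marks even after a first find, and confidence ratings would help separate a lower threshold from better discrimination. Room lighting and monitor settings are worth a quick look, but better visibility should also improve finding both.

For the next round, use one handout and spoken script, add about a third lesion-free images, and say that each image may contain no, one or several lesions. To confirm the cause, randomise the two old handouts within one school and see whether the difference follows the wording.

Your existing data are still usable. Report them by school, with solitary hits, both-found rates and false marks alongside the effect, and note that any difference in instructions is confounded with school.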